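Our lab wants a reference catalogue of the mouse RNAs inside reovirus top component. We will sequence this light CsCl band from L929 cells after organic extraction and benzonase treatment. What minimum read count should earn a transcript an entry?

No read count is sufficient, because this purification delivers host RNA even from cells containing no capsids. Even plentiful 18S reads do not establish trapped ribosomes.

Put equal numbers of uninfected cells through the whole procedure, in replicate, and sequence the matching gradient position. After removing low-count genes, demand at least eightfold enrichment over that mock at adjusted p < 0.01, then confirm by RT-qPCR on equal fraction volumes. RNA that shells take up at random may be overlooked. Enter the enriched transcripts as candidate cargo, and list the rest simply as detected.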